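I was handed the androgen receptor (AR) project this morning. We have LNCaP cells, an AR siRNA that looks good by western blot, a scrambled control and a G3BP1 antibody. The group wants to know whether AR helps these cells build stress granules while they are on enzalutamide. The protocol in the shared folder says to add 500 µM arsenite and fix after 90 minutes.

That protocol would probably give me a false negative. AR knockdown merely slows assembly, and the lag vanishes above roughly 100 µM arsenite. Enzalutamide lowers the granule threshold, so I'll pretreat with 10 µM or vehicle for 24 hours. In scrambled controls, I'll find the lowest arsenite dose that gives clear granules with drug while vehicle stays at background, probably near 20 µM. Then I'll compare siRNAs under that combination at 30, 60 and 75 minutes. If knockdown cells trail early and catch up by 75, I'll call it delayed assembly.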